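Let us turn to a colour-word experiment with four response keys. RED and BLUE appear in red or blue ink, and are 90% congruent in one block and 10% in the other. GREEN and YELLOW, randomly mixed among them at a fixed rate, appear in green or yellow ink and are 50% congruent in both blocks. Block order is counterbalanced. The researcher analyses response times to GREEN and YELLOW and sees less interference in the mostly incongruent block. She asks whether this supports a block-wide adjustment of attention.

She can use the ordinary analysis, and I want you to see why.

Trouble arises when the words you analyse have different congruent proportions in different blocks. A word brings back the response from its last appearance, even several trials earlier, and you are quicker if you need that response again. Changing the proportions changes which trials get that help. Previous-trial covariates miss this, so you would have to code whether the old and current responses match and put that in the model.

Now look at what she analyses. GREEN is printed in green half the time and yellow half the time, in both blocks. Whichever ink it has now, its last response has a one-half chance of matching. The same goes for YELLOW. Retrieval helps all four conditions equally and cancels out of the interaction.

So we proceed as usual. First, code current and previous-trial congruency from the complete sequence, so that exclusions do not scramble the order. Second, keep the GREEN and YELLOW trials, dropping block openers, errors and trials after errors. Third, test whether block position moderates the effect. If it does, examine first blocks separately, which counterbalancing allows. Fourth, fit a multilevel model of response times with congruency by block type, alongside the usual congruency by previous congruency term. Fifth, report the block interaction, its confidence interval and the interference in each block.

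If that interaction is reliable, it supports a block-wide adjustment, because these words have the same response contingencies in both blocks. She could not draw that conclusion from RED and BLUE.

Laboratories have reached mixed conclusions about how much retrieval explains, so check rather than assume when you meet biased words like those. Tabulate the match rates in your own trial lists, and see whether adjusting for them changes the answer. For her question, the design has already balanced them.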